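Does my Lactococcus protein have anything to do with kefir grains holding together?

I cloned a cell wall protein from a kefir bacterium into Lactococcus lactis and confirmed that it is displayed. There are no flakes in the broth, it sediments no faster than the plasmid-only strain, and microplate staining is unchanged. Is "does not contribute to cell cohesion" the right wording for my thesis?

**Best answer:** That claims too much. Your sedimentation test relies on chance encounters in broth, and staining requires attachment to the well. Either can overlook attachments that form when cells are pressed together.

Try timing how fast a pellet erodes. Bring both strains from late exponential phase to OD600 0.5 in medium, then centrifuge 5 mL in identical 15 mL tubes for 5 minutes at 3,200 × g and 4 °C. **Don't decant or resuspend**, since the pellet's breakup is your measurement. Move the tubes to a room-temperature roller at 33 rpm and measure the upper liquid's OD600 at 0, 30, 45, 60, 90 and 120 minutes.

Do this independently at least three times, and compare the areas under the curves by ANOVA. Less area means slower release. Finish by mixing each tube completely to check that growth or lysis hasn't made the totals differ.

The method has a short track record, so tune the spin until your control erodes over several readings. Even a clear difference wouldn't establish a role in real grains.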